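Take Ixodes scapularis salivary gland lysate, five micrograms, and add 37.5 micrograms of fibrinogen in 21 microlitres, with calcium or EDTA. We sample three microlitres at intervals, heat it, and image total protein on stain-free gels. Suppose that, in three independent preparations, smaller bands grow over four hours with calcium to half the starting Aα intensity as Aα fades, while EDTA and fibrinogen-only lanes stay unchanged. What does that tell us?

It tells us that the lysate contains a divalent-metal-dependent protease activity that cleaves the fibrinogen Aα chain, consistent with a metalloprotease. We see the substrate fade as smaller products accumulate, the stable fibrinogen-only lanes show that lysate is required, and EDTA stops the reaction.

Because we image total protein, we might wonder whether the smaller bands belong to the lysate itself. Each three-microlitre sample, however, holds about 5.4 micrograms of fibrinogen, roughly 2 micrograms of it Aα, and only 0.7 micrograms of lysate spread across many proteins. Bands reaching half the starting Aα intensity represent roughly a microgram, allowing for differences in tryptophan content, so we would need essentially the whole lysate to collect at those positions. Lysate bands would also be present at time zero and in the EDTA lanes, and could not explain the loss of Aα.

We can therefore read the growing bands as fibrinogen fragments and conclude, across three preparations, that these salivary glands have metal-dependent fibrinogenolytic activity.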